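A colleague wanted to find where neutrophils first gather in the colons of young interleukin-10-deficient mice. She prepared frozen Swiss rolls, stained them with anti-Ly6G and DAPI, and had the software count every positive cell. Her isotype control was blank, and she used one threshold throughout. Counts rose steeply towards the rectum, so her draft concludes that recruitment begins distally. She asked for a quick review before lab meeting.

Healthy mice could show the same gradient. Ly6G is expressed strongly by distal colonocytes and barely, if at all, by proximal epithelium. Since the antibody is binding its real target, neither a blank isotype nor a higher threshold helps.

She should restain with E-cadherin and neutrophil elastase, remove epithelial cells from the tally, and accept only the remaining elastase-positive cells. Unbroken Ly6G-positive rows in her existing images would point to colonocytes. Detection may vary with clone and fixation, so she should also stain a healthy wild-type roll. The conclusion must await the recount.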